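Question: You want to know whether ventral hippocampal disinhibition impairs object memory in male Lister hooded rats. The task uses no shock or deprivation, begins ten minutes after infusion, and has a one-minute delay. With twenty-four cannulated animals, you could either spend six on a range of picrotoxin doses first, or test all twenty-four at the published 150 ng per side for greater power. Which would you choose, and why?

Model answer: The second design treats tolerability as a fixed property of a dose, although it also depends on the animals and on how closely they are watched. If a treatment disrupts the behaviour through which a faculty is measured, more subjects merely give a more precise estimate of a biased quantity. Here the faculty is memory and the behaviour is exploration, so the larger experiment could confidently overstate amnesia.

I would spend the six rats. Despite its subconvulsive reputation, ventral picrotoxin at 150 ng can provoke seizure-related signs in a majority of animals and curtail sampling, with no shock or deprivation involved. Both would be leading, though unproven, explanations for a deficit. Not every laboratory sees this, which is why a local check is needed.

I would observe the pilot rats for at least 30 minutes, lowering the dose if they shake or twitch, without presuming that 100 ng is low enough. In the main experiment, I would report signs for every rat, compare sampling between treatments, and apply preset exclusions for convulsions or under 5 seconds of exploration in either phase. I would also include counterbalanced muscimol sessions, because a one-minute delay needn't bypass the hippocampus: dorsal inactivation can impair performance even then.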